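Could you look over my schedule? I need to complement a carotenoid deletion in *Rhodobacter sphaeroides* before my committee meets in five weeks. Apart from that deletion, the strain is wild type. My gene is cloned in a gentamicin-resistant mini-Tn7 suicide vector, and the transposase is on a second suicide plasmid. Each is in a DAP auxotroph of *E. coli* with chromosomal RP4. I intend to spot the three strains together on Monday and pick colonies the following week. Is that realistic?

That cross could leave you with empty plates, so start two routes now.

First, include a DAP-dependent conjugal helper, such as one carrying pEVS104. It improves recovery even though your donors already encode transfer functions. With washed cells at OD600 3, combine 1 mL recipient with 200 µL transposase donor and 400 µL each of transposon donor and helper. Pellet, spot on nonselective DAP agar and incubate at 30°C, running both four-hour and overnight matings. Plate everything, including the concentrated remainder, on Sistrom's gentamicin medium lacking DAP.

Second, introduce a spectinomycin-marked pBBR1 plasmid that constitutively expresses tnsABCD into your mutant. Grow it with 25 µg/mL spectinomycin and then deliver the transposon. Having transposase already present raises yields considerably, but the extra construction round makes it costly to start late. Afterward, grow integrants without antibiotic for a day and patch twenty to find spectinomycin-sensitive clones.

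The evidence for both changes is limited, so count your own yields. Finally, check the glmS junction by PCR and confirm that your gene is expressed.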